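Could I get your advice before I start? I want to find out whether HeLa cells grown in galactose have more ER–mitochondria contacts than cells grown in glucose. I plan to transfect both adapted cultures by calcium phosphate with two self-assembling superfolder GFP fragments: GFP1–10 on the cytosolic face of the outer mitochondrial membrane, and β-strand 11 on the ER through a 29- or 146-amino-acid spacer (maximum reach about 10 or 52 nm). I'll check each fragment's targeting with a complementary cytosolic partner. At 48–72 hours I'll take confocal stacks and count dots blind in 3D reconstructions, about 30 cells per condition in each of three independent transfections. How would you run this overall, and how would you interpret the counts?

I start from what makes a dot: the membranes come within the spacer's reach, the fragments bind, and the chromophore matures. Dots therefore mark recent or continuing proximity, while the cytosolic partners confirm that each fragment is correctly placed and accessible.

Could the probe create the contacts I am counting? Assembly is effectively irreversible, so it can prolong an encounter, and heavy expression could zip membranes together. However, it cannot pull on membranes beyond its reach, and these organelles already have many native tethers. To erase or invent a difference, probe-driven tethering would have to swamp those contacts or differ substantially between media. With the same probe at modest, comparable expression, I think that is unlikely. Zippering should show up as extended fluorescent sheets, distorted organelles and counts that climb steeply with expression.

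I also wonder whether galactose could change the counts without changing contact frequency. It can alter cell size and mitochondrial mass and shape, and more mitochondrial surface offers more places for dots. Even a modest increase could explain a modest result, although a mitochondrial counterstain makes that easy to check. If galactose did nothing to contacts, I would still see dots in both media, at similar density along the mitochondria.

I would go ahead as planned, testing each spacer separately. I would transfect both cultures with the same DNA amounts under matched conditions, wash off the precipitate, and image them in their own media at one time, such as 48 hours. I would use fixed settings, compare cells with similar expression by GFP1–10 immunostaining, and report dots per cell and per mitochondrial volume. A consistent rise with the short spacer would indicate more close contacts, while a rise with only the long spacer would suggest more loose appositions. These are useful relative measures, though they do not establish contact lifetime or calcium transfer.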